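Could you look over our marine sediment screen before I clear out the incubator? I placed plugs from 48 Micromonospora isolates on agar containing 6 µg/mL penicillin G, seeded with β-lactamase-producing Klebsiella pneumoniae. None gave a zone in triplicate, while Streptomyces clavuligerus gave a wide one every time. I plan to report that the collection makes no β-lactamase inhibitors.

That report could write off weak producers. At 6 µg/mL, partly inhibited enzyme probably still protects the lawn, and neither triplicates nor a powerful control would expose this. Retest on 0, 6 and 60 µg/mL penicillin G, adding 0, 10 or 100 µL of 60 mg/mL stock per 100 mL agar. Check that the lawn stays confluent at 60 and sterile plugs give no zone. Clearing only at 60 suggests a weaker or scarcer inhibitor, while clearing without penicillin indicates an antibiotic. Report isolates blank throughout as "not detected," with medium, age and doses.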